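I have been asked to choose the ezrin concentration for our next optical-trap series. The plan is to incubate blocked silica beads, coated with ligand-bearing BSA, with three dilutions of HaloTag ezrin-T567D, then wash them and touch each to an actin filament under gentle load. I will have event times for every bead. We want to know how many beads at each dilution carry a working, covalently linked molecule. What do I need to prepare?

Ordinarily I would count every binder and compare against beads without ezrin, but that could credit the coupling with events it never produced. Blocked beads that have met this fusion can bind once with no ligand on them. Leaving out ezrin, or adding just the tag, would tell me nothing about adsorbed active protein.

Perhaps a loosely held molecule comes off under load, or perhaps some contact just forms very rarely. There is only a passing observation to go on, so I have no rate to subtract.

I therefore need ligand-free partners for my dilutions, with identical blocking, full fusion and washing. I will scan 50 to 100 beads of each kind before discarding any, staying on each binder for about ten normal rebinding intervals.

Demanding a second event is workable but not proven to improve the count, so I will show both tallies. If the ligand-free beads repeat, I will work on washing and blocking first. If they bind once and the coupled beads keep going, I will choose the concentration using beads with at least two events.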